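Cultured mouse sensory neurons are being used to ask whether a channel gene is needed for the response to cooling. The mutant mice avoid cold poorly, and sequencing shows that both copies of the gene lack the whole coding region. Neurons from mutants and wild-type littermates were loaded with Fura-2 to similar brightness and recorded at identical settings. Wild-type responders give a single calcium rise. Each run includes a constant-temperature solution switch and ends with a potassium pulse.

The analysis follows from the chain that links gene to signal. The gene supplies a channel, channel activity can raise calcium, and calcium changes the dye's fluorescence. A mutant tests requirement only if the first link is really broken.

That is uncertain with a promoter allele, which can disturb behavior while leaving function in the recorded cell. In that case, a true null has to be imaged alongside it. Here both coding regions are gone, so no channel can be made from this gene. The indicator is also a loaded dye, with no promoter for the mutation to weaken. The ordinary comparison of knockout and littermate is therefore sound.

1. Each image contains dye signal plus background. Subtract a cell-free region at each excitation wavelength.
2. Calcium binding increases fluorescence excited at 340 nm and decreases that excited at 380 nm. Both scale with the amount of dye, so R = F340/F380 largely cancels loading differences.
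3. Cells begin at different resting ratios. Average R just before cooling to obtain R0.
4. The response has one phase, so one window describes it. Choose that window from wild-type traces, average R within it to obtain Rf, and calculate (Rf − R0)/R0 for both genotypes.
5. Flow alone can disturb the signal. Use the constant-temperature switches to set a response threshold above artifacts and noise.
6. An unhealthy neuron may be silent whatever its genotype. Include only cells that respond to potassium.
7. Cells from one mouse are not independent replicates. Summarize response size and the fraction responding for each animal, then compare genotypes.

If healthy knockout neurons lose the cooling response, the result supports a requirement for the gene under these conditions. Any response that persists must use another route, and no additional allele is needed to rule out leftover expression.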